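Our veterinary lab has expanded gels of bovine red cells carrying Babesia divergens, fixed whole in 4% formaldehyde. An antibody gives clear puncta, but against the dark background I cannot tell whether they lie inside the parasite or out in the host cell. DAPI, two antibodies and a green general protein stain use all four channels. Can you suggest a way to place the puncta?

Your green channel may be able to supply the outlines. In expanded Plasmodium falciparum, DyLight 488 NHS ester traces host, parasite and nuclear membranes when diluted in 3% bovine serum albumin (BSA). Made up in plain PBS, it emphasises dense organelles, which say little about where a cell ends. Babesia needs its own validation, so try both diluents on halves of one gel.

Return the pieces to PBS, block for 30 minutes in 3% BSA, apply primaries and wash. Add the dye at 10 µg/mL with secondaries and DAPI, using 3% BSA/PBS for one half and PBS for the other. The earlier block cannot replace albumin in this mixture. Rock for 2.5 hours in darkness at room temperature, give three 10-minute PBS/Tween-20 washes and re-expand in water.

Take Airyscan sections every 0.2–0.3 µm. If individual slices of the BSA half show distinct host and parasite edges, score your puncta against them by eye. Automated cell masks would need further testing, and the outlines should not be described as lipid staining.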